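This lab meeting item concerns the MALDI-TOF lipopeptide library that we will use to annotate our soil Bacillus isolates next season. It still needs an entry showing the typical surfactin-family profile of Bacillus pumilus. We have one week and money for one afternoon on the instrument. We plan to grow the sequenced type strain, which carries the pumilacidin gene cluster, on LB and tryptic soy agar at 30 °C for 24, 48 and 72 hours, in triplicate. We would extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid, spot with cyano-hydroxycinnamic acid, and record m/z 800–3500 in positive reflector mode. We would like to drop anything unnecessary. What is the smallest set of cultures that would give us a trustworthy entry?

My first thought is to keep one medium, one time and three replicates of the type strain, so I need to see what could make that misleading.

Could I miss the compounds analytically? Pumilacidins and their sodium and potassium adducts fall roughly between m/z 1000 and 1150, and the proposed solvent, matrix and mode suit them. Could I choose the wrong time? Surfactin-family products accumulate as cultures become dense and generally persist, so 48 hours should catch them. Medium can shift the proportions of homologues, but two rich agars are unlikely to differ much in peak positions, which are what annotation mainly needs.

That leaves the strain. The gene cluster tells me it has the biosynthetic genes, but production also requires an active phosphopantetheinyl transferase and working regulation. Laboratory strains can lose these, as Bacillus subtilis 168 illustrates by carrying the surfactin operon with a defective sfp gene. I don't know that this type strain is a poor producer, but nothing stated shows that it produces, and being the type strain does not make its chemistry typical. If it is silent, every medium, time and replicate could fail together and consume the only afternoon.

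So I would spend the cultures on independent strains rather than extra conditions. With two strains I couldn't tell which was unusual if they disagreed, making three my practical minimum. Duplicate cultures should be enough to expose a failed preparation.

I would grow the type strain and two independent, securely identified B. pumilus strains, preferably low-passage isolates from your collection or a neighbouring lab, on tryptic soy agar at 30 °C for 48 hours. That is three strains times two cultures, or six plates. My one further precaution is a surfactin standard on the target, so that a blank spectrum can be interpreted.

I am fairly confident that at least two strains will show a shared homologue series spaced by 14 Da, though less sure that the type strain will be among them. I would build the entry from those shared peaks and treat anything resting on one strain as provisional.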